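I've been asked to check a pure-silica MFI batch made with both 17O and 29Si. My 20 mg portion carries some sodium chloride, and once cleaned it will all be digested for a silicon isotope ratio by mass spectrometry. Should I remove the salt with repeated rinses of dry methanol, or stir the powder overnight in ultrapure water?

Putting a labelled solid into an unlabelled liquid makes me pause. A structure can stay intact while its bonds open and close, trading atoms with its surroundings. To spoil a measurement, though, that trade has to involve the element being measured.

Here it involves oxygen. Even hydrophobic silica zeolites without detectable silanols exchange with liquid water within hours, and a week of stirring can replace about a third of the oxygen in MFI. So I may well lose some 17O overnight.

But my answer is a silicon ratio, and ultrapure water has no silicon to offer in exchange. Nobody will want the oxygen label afterwards, since the portion ends up dissolved. Water is also much the better solvent for the salt. I'll stir overnight in water, centrifuge, rinse, dry and digest as usual.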